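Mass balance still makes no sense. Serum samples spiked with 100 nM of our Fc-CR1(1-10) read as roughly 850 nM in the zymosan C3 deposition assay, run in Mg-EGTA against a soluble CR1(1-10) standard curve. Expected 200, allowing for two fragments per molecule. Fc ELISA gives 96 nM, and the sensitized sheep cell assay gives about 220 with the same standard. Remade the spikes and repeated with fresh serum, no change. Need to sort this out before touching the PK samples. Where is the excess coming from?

The excess is most likely extra potency from avidity, with no extra protein present. Your Fc ELISA (96 nM) and sheep cell result (220 nM fragment equivalents) both agree with the spike. Zymosan in Mg-EGTA builds up dense clusters of C3b, where an Fc dimer can bind with both arms and outperform two separate fragments. The classical pathway sheep cell assay probably gains much less from that. Against a monomer curve, roughly fourfold greater potency per arm reads as fourfold more material.

To check, titrate the fusion and the fragment side by side on zymosan, in the same serum at the same final percentage, and plot both per CR1 arm. I'd expect the fusion curve to sit about fourfold to the left. If the slopes also differ, no single correction factor will work. Either way, the fix is to use Fc-CR1(1-10) itself as the standard, after which an independently prepared spike should read about 100 nM.

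If the curves overlap instead, look at the serum matrix. Spiked samples bring their own complement and factors H and I, so they won't compare properly with standards diluted in buffer. Run unspiked serum and several dilutions of a spike, then equalize serum content across all wells. Also check that you are reading from the middle of the curve, since small signal differences near the plateau become large concentration errors.

Aggregates could add to the avidity, and remaking spikes from the same stock wouldn't remove them. Check the stock by SEC, and use the monomer peak as your standard if necessary.

For the PK samples, use the dosing lot as calibrator in matched predose serum, with low, middle and high QCs recovering within about 20 percent. Take concentration from the ELISA, ideally with anti-CR1 capture and Fc detection to exclude free Fc, and report zymosan separately as functional activity. Clipping in vivo could remove the avidity advantage, so the two may diverge at late time points.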